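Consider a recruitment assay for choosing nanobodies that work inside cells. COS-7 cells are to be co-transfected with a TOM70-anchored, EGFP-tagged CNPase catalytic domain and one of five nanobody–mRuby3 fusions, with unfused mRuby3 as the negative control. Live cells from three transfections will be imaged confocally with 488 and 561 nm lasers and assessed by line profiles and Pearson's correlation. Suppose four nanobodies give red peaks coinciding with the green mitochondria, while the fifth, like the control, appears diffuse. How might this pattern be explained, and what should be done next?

Four nanobodies most likely fold and bind CNPase in the cytoplasm, while the fifth fails to bind detectably there. Binding to the anchored target concentrates mRuby3 on mitochondria, giving coincident peaks and a higher Pearson's correlation. Could green bleed-through mimic this? EGFP is barely excited at 561 nm, and any leakage would also give red mitochondria in the control and fifth-nanobody cells, which carry the same green target. Both are diffuse, so leakage does not explain the pattern. The fifth nanobody may fold poorly without its disulfide in the reducing cytosol, bind weakly or recognise an epitope hidden in this construct. Take the four recruited nanobodies forward as intrabodies and try them on full-length CNPase in myelinating cells.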